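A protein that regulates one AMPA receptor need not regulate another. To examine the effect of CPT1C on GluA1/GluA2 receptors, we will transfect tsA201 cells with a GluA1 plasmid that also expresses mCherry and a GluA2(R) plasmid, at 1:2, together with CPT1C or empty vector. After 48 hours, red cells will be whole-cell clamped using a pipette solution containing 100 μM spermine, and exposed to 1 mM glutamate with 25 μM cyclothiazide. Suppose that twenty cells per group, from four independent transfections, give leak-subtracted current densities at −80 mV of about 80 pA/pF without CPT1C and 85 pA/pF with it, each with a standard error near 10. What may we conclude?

My first question is which receptors carry this current, since mCherry reports only the GluA1 plasmid. For the comparison to be mainly about GluA1 homomers, many red cells would have to lack GluA2 or express very little of it. That seems unlikely here. Plasmids mixed in one transfection usually enter the same cells, GluA2 is in twofold excess, and the two subunits preferentially assemble together. Homomers do conduct more per channel, so a minority could contribute disproportionately, but I would still expect heteromers to dominate. GluA2(R) homomers pass too little current to matter much.

The spermine also makes this easy to confirm in the same cells. It strongly blocks GluA1 homomers at positive potentials, whereas GluA2(R)-containing receptors give a nearly linear current–voltage relation. The value at −80 mV alone cannot distinguish them, so I would report the ratio of currents at +60 and −60 mV alongside it. The same co-uptake argument makes it unlikely that most red cells missed the CPT1C plasmid.

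Next I ask how large an effect could be hiding in these numbers. The difference is 5 pA/pF, with a standard error of about 14, giving a rough 95% interval of −24 to +34 pA/pF. That runs from about a 30% decrease to a 40% increase. A doubling is clearly incompatible with the data, and a 50% rise is disfavoured, but a 20% change could easily be missed.

I would conclude that CPT1C has no detectable effect on GluA1/GluA2 current density under these conditions, with modest effects remaining possible. If it clearly raises GluA1-only currents in parallel experiments, that would suggest subunit selectivity, best established by comparing the two effects directly. The result does not address desensitisation, which cyclothiazide suppresses.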